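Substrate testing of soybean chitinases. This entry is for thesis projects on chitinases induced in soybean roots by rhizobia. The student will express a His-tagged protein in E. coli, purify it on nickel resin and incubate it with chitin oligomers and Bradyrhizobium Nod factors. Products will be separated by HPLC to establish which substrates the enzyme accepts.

Most people would start with a pH 8 extraction and a pH 5 assay. That combination can leave Nod factor cleavage undetected in a capable enzyme, even while chitin oligomers are hydrolysed. Acidity, handling losses or a slow reaction may be responsible. The recipe below works for Medicago MtCHIT5b and might suit a soybean enzyme.

1. Divide one pellet and purify half as usual, so that both preparations share the same starting material.
2. Sonicate the other half on ice in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Use 8 mL with 1 mg/mL lysozyme per 400 mL of culture.
3. Bind to 0.2 mL of nickel resin and remove contaminants with 16 mL of buffer containing 20 mM imidazole. Elute in 0.3 mL with 600 mM imidazole, adjusted to pH 7.5.
4. Immediately add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, which brings the pH to 7.0. Use it fresh as a precaution, and retest any stored or dialysed stock.
5. Assay equal amounts of both preparations in both pH 5 acetate and 25 mM potassium phosphate, pH 7.0. This is the key step, because it distinguishes the effects of purification and assay buffer. Each 100 µL reaction contains 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA, and runs for 12 hours at 37 °C.
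6. Include empty-vector controls to expose host activity and chitin oligomers to confirm chitinase activity.
7. Extract with n-butanol, dry and redissolve in 1.2 µL DMSO. Separate on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify products by mass spectrometry.
8. Some Nod factors do resist cleavage, but accept a negative only after trying more enzyme, other Nod factors and a known hydrolase such as MtNFH1.

Adopt whichever change reveals cleavage, and keep the routine method if it does equally well.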